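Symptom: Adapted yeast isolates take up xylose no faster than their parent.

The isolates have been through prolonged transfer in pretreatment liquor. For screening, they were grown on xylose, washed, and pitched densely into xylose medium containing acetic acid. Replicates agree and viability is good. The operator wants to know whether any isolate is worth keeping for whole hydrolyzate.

Discarding these isolates now could throw away the improvement you wanted. Growth on xylose induces the pathway before the test begins, whereas cells in whole hydrolyzate must induce it under acid stress after consuming glucose. A strain that excels at this switch can trail its parent when pre-induced and lead it otherwise. The main sugar during adaptation does not predict which test will reveal a gain.

1. Grow each strain and the parent in two defined media differing only in sugar, 50 g/L glucose or 50 g/L xylose.
2. Harvest at a matched stage while sugar remains, because glucose exhaustion can relieve repression. Wash without sugar and pitch promptly at OD 40–50.
3. Ferment 60–75 g/L xylose with 0, 5, 10 and 15 g/L acetic acid, matching pH and aeration. The acid-free flasks distinguish generally better switching from acid-tolerant switching. Expect acid to slow glucose-grown cells more.
4. Calculate q = decrease in xylose concentration / (elapsed time × mean biomass concentration). Start the common interval at pitching, keeping the lag, and end it before any culture exhausts its xylose. Record ethanol yield.
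5. Rank against the parent separately for each preculture. Calculate q(glucose-grown)/q(xylose-grown), where a value near one means switching costs little. Test for a strain × preculture interaction before pooling.
6. Where rankings conflict, follow the glucose-grown one for processes that consume glucose first, and the xylose-grown one for induced cells entering low-glucose liquor.
7. Confirm finalists in real hydrolyzate. Check volumetric rates too, since a strain that is fast per cell may grow poorly.

The evidence for reversal is narrow and its mechanism unsettled, so let the paired cultures show whether it applies to your isolates. Preculture probably matters less when a small inoculum grows for many generations.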